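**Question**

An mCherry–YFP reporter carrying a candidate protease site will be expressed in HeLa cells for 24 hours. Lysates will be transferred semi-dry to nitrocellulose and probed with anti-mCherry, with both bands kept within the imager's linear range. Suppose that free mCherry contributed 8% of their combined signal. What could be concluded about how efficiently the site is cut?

**Model answer**

Saturation can be dismissed, since both bands are within the linear range. Yet the percentage pools two distinct species as though they were interchangeable. Linearity means that doubling either one doubles its signal, and says nothing about whether equal amounts of the two look equally bright. The dimmer species will be undercounted. If that is the released fragment, a good substrate could be rejected as a poor one.

We can conclude only that product supplies 8% of the signal, and that real cleavage may be much higher. On limited evidence, anti-mCherry estimates can fall five to nine times below those obtained from the other half of the fusion. Inefficient transfer is a possible, unproven reason. A band this faint is compatible with about half the reporter being cut.

To decide, probe the same lysates with anti-GFP to detect YFP, and compute that fraction independently. A much higher value would expose bias. Then confirm without a transfer step, using FRET loss scaled between uncleaved and fully cleaved controls. Until then, report the 8% as a signal share, and do not call the site inefficient.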